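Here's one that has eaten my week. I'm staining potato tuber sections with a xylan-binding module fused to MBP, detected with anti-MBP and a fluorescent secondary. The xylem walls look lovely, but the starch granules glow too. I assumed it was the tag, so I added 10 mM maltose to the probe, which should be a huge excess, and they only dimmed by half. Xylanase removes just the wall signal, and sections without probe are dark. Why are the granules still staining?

It is most likely still the tag, and I'd switch from maltose to maltotriose, which binds MBP about six times more tightly. Although 10 mM maltose is far above MBP's micromolar dissociation constant, it has to compete with a very dense surface of longer glucan chains, which MBP can bind more tightly than maltose. If your probe is aggregated or clustered by antibody, several MBPs can hold on together and resist competition. Also, if maltose was only in the probe solution, you removed the competitor during the washes and antibody steps, when probe released from the walls could bind starch. The partial dimming fits this, and the xylanase result says that your wall signal is real.

Use 10 mM maltotriose in the probe and both antibody solutions, and 1 mM in every wash. Preincubate the probe in it for 15 minutes. These are starting amounts for sections, so raise the wash concentration if needed. I'd also spin the probe hard (about 20,000 g for 15 minutes), or better, take the monomer peak from gel filtration. Then titrate it down three- and tenfold. Apply probe and antibodies sequentially, without premixing.

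The next possibility is that the module itself sticks to granules, either nonspecifically or through weak glucan binding. Less probe, 3% BSA, 0.05% Tween and 300 mM salt should reduce the nonspecific part. Your dark sections rule out autofluorescence and, provided they received both antibodies, antibody sticking.

One run should separate these. Stain with the fusion and with MBP alone at the same molarity, each under your current conditions and with maltotriose throughout. If MBP alone lights the granules and maltotriose clears both proteins from them while sparing the wall signal, you are done. If only the fusion persists, suspect aggregates or the module. Persistence with freshly isolated monomer points towards the module, particularly if preincubation with soluble xylan at about 1 mg/mL removes the granule signal too.

If you mainly need the pictures, digest the starch with a pure, xylanase-free alpha-amylase before staining. Raw potato granules are very resistant, so gelatinise them first at around 70 °C, check removal with iodine on a spare section, and confirm that the wall pattern survives. For routine work on tubers, I'd cleave off and remove MBP and label the module directly, or switch to a His-tagged version.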